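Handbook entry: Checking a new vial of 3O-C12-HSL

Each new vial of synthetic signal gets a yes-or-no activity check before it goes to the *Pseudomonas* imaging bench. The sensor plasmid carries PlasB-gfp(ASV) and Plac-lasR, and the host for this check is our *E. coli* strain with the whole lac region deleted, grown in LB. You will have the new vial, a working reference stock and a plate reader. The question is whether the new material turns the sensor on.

The plasmid's receptor is a concern in *P. aeruginosa*, where Plac-lasR can supply no detectable activity and chromosomal lasR should stay unless complementation has been shown. This host is *E. coli*, where the lac promoter works, so run the ordinary check.

1. Split one uninduced exponential culture three ways, so that all samples share a baseline.
2. Add new stock, reference stock at the same working concentration, or solvent alone. The controls show what success and background look like.
3. Read fluorescence and optical density through the day, because GFP needs time to accumulate.
4. Subtract medium blanks and divide fluorescence by density to allow for cell number.
5. Pass the vial if both stocks clearly exceed solvent. Results vary among labs, so always check that the reference responded.

A pass establishes activity only. The *Pseudomonas* bench chooses its own timing and doses, because GFP(ASV) can have a half-life of about six hours there, and locating the plateau takes a pilot from about 1 nM to at least 10 µM.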